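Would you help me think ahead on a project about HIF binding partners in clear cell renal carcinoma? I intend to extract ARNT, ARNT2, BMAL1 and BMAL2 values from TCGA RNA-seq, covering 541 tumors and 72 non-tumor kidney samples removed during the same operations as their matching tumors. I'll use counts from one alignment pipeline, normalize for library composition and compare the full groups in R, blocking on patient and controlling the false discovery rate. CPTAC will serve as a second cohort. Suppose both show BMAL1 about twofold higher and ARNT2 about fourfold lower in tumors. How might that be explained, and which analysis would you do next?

The obvious reading is that these tumors have a different balance of HIF partners, with more BMAL1 and less ARNT2. Most clear cell carcinomas lose VHL and stabilize HIF-α, so the shift could follow from HIF signaling, altered clock regulation or epigenetic silencing of ARNT2. It could also partly reflect the tumor's proximal tubule origin compared with the mixed cell types of normal kidney.

Because BMAL1 cycles daily, collection time could undo that reading if tumors and controls were sampled at systematically different hours. Here, each control came out in the same operation as its tumor, and blocking on patient means that those 72 pairs drive the estimate. Time of day is shared within each pair. A tumor clock that is damped or shifted relative to the adjacent kidney would itself be a biological difference.

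Next, I would test whether BMAL1 and ARNT2 track a HIF target gene score across all 541 tumors, including ARNT and BMAL2 for comparison and adjusting for purity, stage and VHL status. Repeat that in CPTAC, using protein measurements where available. An association with BMAL1 independent of ARNT would make it a good candidate for knockdown and HIF-2α binding experiments.

With a paired design and agreement between cohorts, the straightforward reading holds: these tumors contain more BMAL1 and less ARNT2 RNA than the adjacent kidney.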